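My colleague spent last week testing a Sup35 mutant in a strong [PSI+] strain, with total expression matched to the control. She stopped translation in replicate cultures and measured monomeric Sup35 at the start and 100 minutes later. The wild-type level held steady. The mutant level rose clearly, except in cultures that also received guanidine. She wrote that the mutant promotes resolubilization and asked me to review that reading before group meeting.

Her reading is sound. Judging by a rise above the starting level misleads when continued monomer capture drains the control's soluble pool, as happens in weak, slowly fragmented variants. Extra release can then appear as a flat signal. Here, however, the wild-type level held steady, so there is no decline to conceal anything. Its after/before ratio is about 1, and comparing the mutant with its starting level gives the same answer as comparing it with wild type. Guanidine's effect supports dependence on Hsp104. She can present the rise as planned.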